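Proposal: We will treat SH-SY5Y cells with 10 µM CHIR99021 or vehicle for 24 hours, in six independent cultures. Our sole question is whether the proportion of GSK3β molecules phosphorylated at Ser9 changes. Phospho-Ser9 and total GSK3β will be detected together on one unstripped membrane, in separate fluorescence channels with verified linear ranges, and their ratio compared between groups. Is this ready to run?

Review: Most readers would worry about saturated bands, but both channels are verified as linear.

A subtler concern is that the divisor is the drug's target. When treatment moves a denominator, a ratio can change with its numerator untouched. This exposure does lower total GSK3β in these cells, so anyone reading a higher ratio as more phosphorylated protein, or demanding equal totals, would go wrong.

That error requires the total to be standing in for the amount of sample. Here the question is about a proportion, and the total belongs in its definition. If GSK3β halves while its phosphorylated form stays constant, the proportion really has doubled, and the ratio says so correctly.

Run it as written. Divide phospho-Ser9 by total GSK3β in each lane, compare drug with matched vehicle across the six cultures, and report the relative change in the proportion phosphorylated.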